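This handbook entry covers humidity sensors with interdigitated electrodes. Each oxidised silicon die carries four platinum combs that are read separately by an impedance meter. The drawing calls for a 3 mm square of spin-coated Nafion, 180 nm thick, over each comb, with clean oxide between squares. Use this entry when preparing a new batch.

A hasty calculation approves 2 µm liftoff resist by counting only dry polymer, which risks torn or connected squares.

1. Divide dry thickness by solids volume fraction, because the coating arrives wet. At 0.3%, this film represents 60 µm of liquid.
2. Pattern 15–20 µm resist before coating, because tall walls should emerge while the dispersion can still separate into pools.
3. Coat, cure and strip one die, then count missing or bridged squares, because this height comes from one laboratory's practice and thinner resist is not proven to fail.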